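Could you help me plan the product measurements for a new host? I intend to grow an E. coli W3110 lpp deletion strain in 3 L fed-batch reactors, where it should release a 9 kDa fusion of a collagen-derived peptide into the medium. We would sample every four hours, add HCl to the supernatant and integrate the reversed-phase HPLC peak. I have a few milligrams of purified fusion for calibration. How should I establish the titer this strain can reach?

Compare your HPLC assay with a gel before relying on it. In BL21(DE3) reactor cultures with strong Lpp knockdown, that assay often misses nearly all extracellular CASPON-SST, another fusion peptide. Your host and product are untested, and spiking cannot settle the question, since added standard says nothing about recovery of cell-made peptide.

Split early, middle and late supernatants. Send one portion through your HPLC procedure, and leave the other unacidified and unfiltered. Heat the untreated portion in SDS sample buffer and run several dilutions on a 10–20% Tricine gel beside a dilution series of purified fusion. Include a same-age culture without product induction, and confirm your band's identity if that lane has a strong band in the same position.

After Coomassie staining, measure the intact band within the standards' linear range. Micrograms in the band divided by microliters of original supernatant loaded gives g/L.

If the methods agree throughout, use HPLC for this process. If HPLC reads low, report the gel titers while you revise the assay.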